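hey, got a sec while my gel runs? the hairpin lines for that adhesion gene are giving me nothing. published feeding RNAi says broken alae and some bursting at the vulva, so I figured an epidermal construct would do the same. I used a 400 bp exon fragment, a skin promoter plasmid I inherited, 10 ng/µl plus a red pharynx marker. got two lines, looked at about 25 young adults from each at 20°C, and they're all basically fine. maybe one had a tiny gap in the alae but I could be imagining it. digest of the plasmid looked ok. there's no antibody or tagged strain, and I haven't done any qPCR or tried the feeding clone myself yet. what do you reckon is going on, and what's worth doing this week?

My bet is too little knockdown in the right cells, and I'd suspect the inherited promoter first. Alae are made by the seam, and bursting usually involves the seam or vulva, so a mainly hyp7 driver could miss both. Even with systemic RNAi intact, a hyp7 hairpin can leave the seam next door visibly unaffected. Spread varies between setups, so check your promoter with a GFP hairpin against hyp7 and seam reporters. An adult promoter like col-19 would come on too late. Next is the hairpin itself, since inverted repeats rearrange and 10 ng/µl may be too little. Last, the published phenotype may need a sensitized strain or a different temperature.

This week, send the plasmid for whole-plasmid sequencing to identify the promoter and check both arms. Also put L4s on the sequence-verified feeding clone alongside empty vector, matching the paper's strain and temperature, and score their adult progeny. Check alae by DIC at 63x or 100x in about 50 animals, and count burst worms on the plate, since picking healthy adults misses them.

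If feeding works, your construct is the problem. Swap a hypodermal or late promoter for a seam driver (srf-3 intron 1 with minimal pes-10), adding a dpy-7 construct to cover both tissues. Reclone a damaged hairpin in a recombination-deficient strain, or, if promoter and hairpin both look right, reinject at about 50 ng/µl. If feeding fails too, try an rrf-3 background or a mutant allele.

I'd skip qPCR for now, as whole-worm RNA can hide a local knockdown.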